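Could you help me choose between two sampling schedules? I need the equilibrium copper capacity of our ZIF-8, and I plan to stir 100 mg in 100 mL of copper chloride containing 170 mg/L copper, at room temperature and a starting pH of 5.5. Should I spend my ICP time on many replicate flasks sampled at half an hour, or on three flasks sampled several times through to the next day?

Take the three flasks, and add a sorbent-free blank. ZIF-8 is unstable in copper solution and can give back some of the copper it first captures. A half-hour value can therefore be roughly 20–30% too high, however many replicates agree. Labs differ on this, so look for a rebound in your own flasks.

Measure promptly filtered copper at 10, 20, 30, 75 and 120 minutes and 24 hours, continuing if it is still moving. Subtract the steady concentration from the starting one, multiply by volume over initial sorbent mass, and report that as capacity.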